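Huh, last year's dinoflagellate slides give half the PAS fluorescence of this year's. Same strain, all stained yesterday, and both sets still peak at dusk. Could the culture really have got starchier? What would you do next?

It could have, but I'd first suspect that last year's slides lost signal in storage or were prepared differently. Staining together only controls the staining, and a proportional loss would leave the dusk peak intact.

Start by imaging an old and a new slide in one sitting and comparing raw files. If the empty background is also halved, check exposure and export scaling. Then check your notes for changes in fixative, pigment extraction and storage, especially humidity.

Next, run spares from both years with PAS, with amylase before PAS, and without periodic acid. If the gap persists in those controls, it comes from wall staining or residual pigment, and you should compare only the amylase-sensitive signal. If the gap is in the digestible part, it could still be either storage loss or biology.

Frozen pellets from both years would best settle that, using an enzymatic starch assay normalized per cell. A real doubling would send me to nitrogen supply, culture age and lamp output. Compare cell sizes too, as cells only a quarter wider hold about twice the volume.

Without pellets, regrow under last year's conditions and prepare slides the same way. Meanwhile, normalize each year to its own daily mean and report the shared rhythm, leaving absolute amounts out of the comparison.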